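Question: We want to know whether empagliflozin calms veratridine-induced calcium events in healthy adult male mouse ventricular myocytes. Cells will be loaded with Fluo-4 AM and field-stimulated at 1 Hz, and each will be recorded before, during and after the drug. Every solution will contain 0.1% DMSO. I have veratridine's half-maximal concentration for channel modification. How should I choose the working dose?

Best answer: Solvent effects are the usual objection, but your DMSO is constant throughout, so it doesn't confound the comparison.

The trouble is that your number describes half of the targets responding, while your endpoint is a threshold further along the chain. Where effects compound over time, a tiny share of targets may be enough to reach it.

In a beating myocyte, that share probably admits a little extra sodium per beat, and calcium rises in consequence. Aim for half the channels and you will destroy the cells, hiding any protection that empagliflozin offers.

Channel potency can overstate the requirement at least a hundredfold. Roughly 20 nmol/L veratridine can set off unpaced transients within minutes in these cells, and larger doses bring overload that won't reverse. Treat 20 nmol/L as provisional, record continuously, and count the peaks that miss your logged stimuli. Nudge the dose upward if rhythm stays regular, or downward if hypercontracture threatens, until events continue in cells that live through the final washout.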